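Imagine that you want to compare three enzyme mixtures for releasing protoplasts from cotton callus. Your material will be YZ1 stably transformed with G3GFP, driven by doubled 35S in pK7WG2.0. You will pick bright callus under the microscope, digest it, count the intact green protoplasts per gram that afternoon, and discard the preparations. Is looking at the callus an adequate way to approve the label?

Yes, it is. Think about when a cotton reporter's early appearance does mislead us. That happens when we need the signal to last through regeneration. With this cultivar, vector and promoter, G3GFP glows well in callus and is pale in somatic embryos at four months, although sfGFP and Clover are still bright. If you were counting embryos, you would pick one of those two.

Now look at where our experiment finishes. We take callus, remove the cell walls and count the protoplasts the same day. Nobody makes an embryo. Whatever the reporter would have done months later cannot alter this afternoon's count, and the cells you inspect are the very cells you will digest. Recloning or waiting for differentiation would tell you nothing more about your enzymes.

So keep G3GFP. Choose several independent lines with bright callus, divide each among the three mixtures, and use empty-vector protoplasts to establish the background. Then count them all at the same microscope settings and compare the yields.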